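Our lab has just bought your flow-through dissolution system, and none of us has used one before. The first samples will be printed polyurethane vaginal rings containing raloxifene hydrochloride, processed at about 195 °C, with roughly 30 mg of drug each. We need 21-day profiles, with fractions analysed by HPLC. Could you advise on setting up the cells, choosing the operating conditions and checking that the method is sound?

I'd start with 22.6 mm cells, a ruby bead and 1 mm glass beads, at 37 °C and 4 mL/min. If rings don't fit, use weighed segments with sealed ends.

Raloxifene is poorly soluble, so try degassed pH 4.5 acetate with 0.5% polysorbate 80, confirming that solubility exceeds three times your highest expected concentration. Heat may make some hydrochloride salts less soluble, so check this with drug heated as in printing too, though raloxifene may be unaffected. Recirculate 100 to 250 mL, protected from light, sampling at 1, 4 and 8 hours, then replacing daily. Open loop suits faster release but consumes nearly 6 L per cell daily.

Run a three-day pilot, checking flow, leaks, drug stability and recovery through filters and tubing. Assay extracted rings with stability-indicating HPLC to catch printing losses. Then run six rings and a placebo, extracting afterwards: released plus residual drug should total about 95 to 105%.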